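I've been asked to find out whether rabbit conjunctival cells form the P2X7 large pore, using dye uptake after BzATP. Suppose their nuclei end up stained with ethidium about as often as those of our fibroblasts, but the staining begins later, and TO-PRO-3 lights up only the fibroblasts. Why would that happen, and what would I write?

That pattern is established in monolayers of the human corneal line HCLE, given 100 µM BzATP for 20 minutes. Its cause is unsettled even there. A truncated receptor might prevent large pores from forming, or ordinary pores might be too few to let in a visible amount of the bigger dye. Late onset fits either story. Since the canonical pore should pass both dyes, my final ethidium count can't carry the claim.

For the rabbit cells I need my own evidence. I'll give each dye separate wells, include IMR90 fibroblasts, and film at that dose and duration, at 37°C in 5% CO2. I'll note first uptake and percentage positive, skipping shedding cells because they can stain when the monolayer doesn't. I also need vehicle and selective antagonist wells, and the fibroblasts must show blockable entry of both dyes before I trust anything.

If the rabbit cells do likewise, that supports the pore. If only ethidium gets in, I'll try longer stimulation with the same controls. Should that change nothing, I'll write "ethidium uptake without detectable TO-PRO-3 entry under these conditions" and give no verdict on the pore.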